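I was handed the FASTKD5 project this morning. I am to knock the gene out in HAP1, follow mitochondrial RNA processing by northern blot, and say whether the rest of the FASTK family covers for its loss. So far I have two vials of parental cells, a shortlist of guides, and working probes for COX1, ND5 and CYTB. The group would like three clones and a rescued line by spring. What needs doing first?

The guides can wait until I know which relatives these cells express. Unedited HAP1 can lack FASTKD2. Findings vary between labs, so I have to test our vials. If it is missing, my knockout will lack two members, and I could underestimate compensation. Three clones and a rescue would all inherit that gap without revealing it.

I will run RT-PCR and immunoblots for all six members, with 143B as the FASTKD2 positive control so that I can recognize a failed assay. I need both whole-cell lysate and enriched mitochondria, with a mitochondrial loading control.

If the target itself is silent, there is nothing to remove, and I will change lines. If FASTKD2 is absent, I will report that and limit my claims to the expressed members. To go further, I can restore it in parent and knockout, alongside empty vector. A smaller knockout effect after restoration would support compensation.

After editing, I will reblot the family, MRPP1 and ELAC2, watching for rises and falls. FASTKD5 loss can lower FASTKD3 and both processing factors, so rescue should restore those too.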